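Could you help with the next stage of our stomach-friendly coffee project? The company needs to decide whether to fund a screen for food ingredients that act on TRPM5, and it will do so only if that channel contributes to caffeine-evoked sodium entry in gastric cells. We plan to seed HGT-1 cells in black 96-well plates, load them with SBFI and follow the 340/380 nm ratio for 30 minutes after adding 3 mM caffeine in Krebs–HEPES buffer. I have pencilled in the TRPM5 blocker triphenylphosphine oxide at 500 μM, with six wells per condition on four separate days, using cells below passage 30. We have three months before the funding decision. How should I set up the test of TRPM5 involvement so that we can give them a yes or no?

It is tempting to call a smaller signal with triphenylphosphine oxide a yes, but we should ask what else could produce one. The compound inhibits TRPM5 half-maximally in the low tens of micromolar, so at 500 μM we risk affecting other channels or the calcium signal upstream. Four days of replication would only reproduce that error. A lower dose would help, but we would still be resting the funding on one compound's selectivity.

Could we get a false no? Partial knockdown might leave enough channel to respond, so knockout is more decisive. HGT-1 is a proliferating line, and three months should allow edited pools, which also avoid the quirks of single clones. Restoring the channel would then distinguish its loss from editing damage.

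Could the readout fool us? The ratio largely handles differences in loading, but caffeine might shift it optically or through pH, and sodium can rise through reduced extrusion. We therefore need evidence that the response reflects entry.

Let's make knockout with rescue the deciding test. We would spend two weeks establishing the caffeine response, six making and validating pools with two independent guides, a non-targeting control and guide-resistant rescue, and three measuring. We keep six wells per condition on four days, compare caffeine with vehicle in each line, and treat days as the replicates. Our two precautions are to confirm at the outset that replacing external sodium with NMDG abolishes the response, and to calibrate SBFI with ionophores in each line.

We say yes if both guides reduce the response and rescue restores it, and no if verified knockout leaves it intact within a margin agreed with the company. I would tentatively expect a partial contribution, but we can be fairly confident of a defensible decision either way.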